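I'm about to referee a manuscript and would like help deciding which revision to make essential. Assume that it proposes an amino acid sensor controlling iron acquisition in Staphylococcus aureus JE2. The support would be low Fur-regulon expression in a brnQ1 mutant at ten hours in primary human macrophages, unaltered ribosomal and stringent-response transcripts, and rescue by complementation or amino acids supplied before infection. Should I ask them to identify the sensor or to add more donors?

Both requests assume that there is a specific effect to explain. In this host, the mutant develops a broad inability to induce genes, with no warning from ribosomal or stringent-response transcripts. More donors would not distinguish that from sensing. Nor do the rescues, since each relieves the shortage itself.

Make this your essential revision:

"Please test an unrelated inducible fluorescent reporter in mutant and wild type, after validating it in culture. Apply inducer or vehicle to infected macrophages for two hours, beginning at one hour and, in other wells, at ten hours. Report positive bacteria as a fraction of all stained bacteria, against time-matched wild type. If the mutant alone loses its initial response, please describe the defect as general. A ten-hour response in both strains would warrant investigating regulation or the local environment. An unresponsive wild type, or a mutant that never responds, requires troubleshooting."

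Recommend major revision. If the authors cannot do the experiment, ask them to remove the sensor model and report only that the regulon's expression is reduced.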